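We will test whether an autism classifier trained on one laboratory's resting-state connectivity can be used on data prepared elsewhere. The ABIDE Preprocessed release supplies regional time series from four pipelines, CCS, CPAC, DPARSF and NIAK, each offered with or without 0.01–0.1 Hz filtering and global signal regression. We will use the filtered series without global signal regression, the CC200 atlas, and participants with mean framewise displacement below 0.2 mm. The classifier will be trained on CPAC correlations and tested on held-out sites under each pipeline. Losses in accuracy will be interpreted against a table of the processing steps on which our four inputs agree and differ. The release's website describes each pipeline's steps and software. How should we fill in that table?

This table will carry the explanation for any loss in accuracy, so it has to describe the four sets of files we actually feed the classifier. The website describes what each pipeline was meant to do, across several variants. Those will mostly coincide, but I need to consider where a mismatch would hurt.

For slice timing, registration, nuisance regressors and software, the documentation is the sensible source. Regional averages cannot reveal most of those choices, and rerunning four pipelines would be disproportionate. Head motion worries me little, provided we apply one displacement estimate and keep identical participants throughout. Site differences are also manageable, because each pipeline faces the same held-out sites.

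The rows I would be tempted to mark as identical are more troubling. Filtering and global signal regression would be entered as agreeing simply because we selected the same download option. Yet each pipeline implemented that option separately. Filters can differ in sharpness, regression after filtering can reintroduce unwanted frequencies, and a batch could have been produced with settings that differ from its label. I have not established that any of this happened. But both steps can change correlations substantially, and a false entry of agreement would make us blame registration or nuisance modelling for their effects.

Fortunately, both leave traces in the time series we already need. A 0.01–0.1 Hz filter should strongly suppress power outside that band, and global signal regression should pull the distribution of regional correlations toward a centre near zero. Comparing the same participants across pipelines should make large discrepancies obvious.

I would fill the table from the website for our chosen variant, marking each entry as documented, and verify those two rows before training. That means comparing power spectra, using each site's repetition time, and comparing correlation distributions against each pipeline's globally regressed version. Where files and description disagree, we record what the files show. I am confident this is worth the small effort, though I cannot predict whether it will change an entry.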